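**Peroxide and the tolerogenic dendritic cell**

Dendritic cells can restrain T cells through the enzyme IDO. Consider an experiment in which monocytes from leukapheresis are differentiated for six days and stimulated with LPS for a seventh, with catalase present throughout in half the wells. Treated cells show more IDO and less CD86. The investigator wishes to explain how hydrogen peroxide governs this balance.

Such data arise from cells that have had a week to adapt to an enzyme acting in their medium. Arguments that internal peroxide must drain away, or stay buffered, both assume constant production. In fact, the intracellular oxidant signal can climb by more than half while external peroxide drops by about a third. Compensatory production is the suspected cause.

Measure the compartments separately in the same cultures. Use Amplex UltraRed with peroxidase on supernatants and CellROX on cells. From median fluorescence, calculate for each donor:

R = (treated stained − treated unstained) / (control stained − control unstained).

An R above one indicates an increased signal, without identifying the oxidant.

Attribution then depends on suppressing that signal. Cross catalase treatment with vehicle, MitoQ (about 20 nM) or DPI (about 10 µM), titrating to reduce fluorescence while preserving viability. If IDO and CD86 return toward control values, increased intracellular oxidants are implicated. If the compounds reproduce or intensify the phenotype, oxidant loss is more plausible.

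The supporting evidence is narrow, so measure the direction afresh for brief exposures, permeable scavengers or other cells.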